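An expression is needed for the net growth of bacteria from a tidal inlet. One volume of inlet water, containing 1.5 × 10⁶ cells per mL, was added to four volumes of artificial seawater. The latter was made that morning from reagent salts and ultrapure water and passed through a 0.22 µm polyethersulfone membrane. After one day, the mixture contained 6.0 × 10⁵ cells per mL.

The usual approach sets N₀ = DN, the whole-water fraction times source abundance, which fails if the diluent contributes cells. Adding both contributions gives N₀ = DN + (1 − D)C, where C is diluent abundance. For fresh coastal filtrate, C is about 0.1N (0.09-0.15N with polyethersulfone, varying by material), because a small-celled, taxonomically distinct subset passes. This diluent came from salts and ultrapure water, so it had no marine community to pass, and C is effectively zero. Thus N₀ = 3.0 × 10⁵ holds, and growth is ln(Nₜ/N₀)/t = 0.69 per day.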